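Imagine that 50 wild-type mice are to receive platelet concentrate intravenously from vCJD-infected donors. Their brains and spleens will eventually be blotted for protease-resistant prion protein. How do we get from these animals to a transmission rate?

Sick recipients comprise blot-positive cases (B), cord-only cases (C), and suspected cases lacking detectable abnormal PrP (S). Across blood products, C + S exceeds B and includes prion carriers, so B/50 undercounts.

Measuring C requires cord immunohistochemistry. Measuring S requires clinical records and blinded brain and cord histology, with other causes excluded. Examining healthy survivors adds any with deposits (H), whose infectivity is unproven. Age-matched controls given uninfected blood from the donor species establish the background.

Report (B + C + S + H)/50, with and without each of the last three terms.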